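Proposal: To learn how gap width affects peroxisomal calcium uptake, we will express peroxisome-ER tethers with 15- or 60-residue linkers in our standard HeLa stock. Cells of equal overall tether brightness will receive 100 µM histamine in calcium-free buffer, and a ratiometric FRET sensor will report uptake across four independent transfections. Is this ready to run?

Review: Uneven sensor expression is the obvious worry, but a ratiometric readout largely handles it. My concern is that you are supplying something the cells already make, which tends to conceal what the addition can do. Bacterial mutants sensitive to manganese shortage can likewise look healthy when the medium contains iron, possibly because it substitutes.

Your substitute is the native tether ACBD5, which probably covers for a weak construct, so you could wrongly report equivalence. Two tethers that both raise uptake in normal cells can differ in rescuing its depletion.

Please cross both tethers and a non-bridging control with control and ACBD5 siRNA. Give siRNA 72 hours and plasmids 24 hours before imaging, and blot for depletion. Linkers can also change targeting and peroxisome position, so equal brightness doesn't isolate gap width. Match cells on peroxisomal tether signal and peroxisome distance from the nucleus.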